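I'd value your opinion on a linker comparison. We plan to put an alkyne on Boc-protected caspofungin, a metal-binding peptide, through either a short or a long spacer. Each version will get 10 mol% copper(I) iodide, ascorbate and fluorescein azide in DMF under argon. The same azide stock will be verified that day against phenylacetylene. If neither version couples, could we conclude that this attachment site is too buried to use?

A degraded azide would be the first suspect for most readers, but your same-day verification would exclude it.

What your design can't exclude is something both versions share: a body that binds the catalyst and is far more abundant than it. If a molecule disables the catalyst, every reactive group in the flask looks inert, however exposed it is. A control in a separate flask never encounters that problem.

Both your compounds carry the same crowd of hydroxyls and amides, which Boc leaves untouched, at ten peptides per copper. Changing the spacer removes none of them. Two blanks could thus make you abandon a perfectly accessible site.

I wouldn't draw that conclusion. Ligand-free coupling of caspofungin can fail outright even after the amines are protected, probably because the remainder of the molecule soaks up copper. That mechanism hasn't been measured, and findings differ among labs, so test it directly. Run your phenylacetylene reaction with and without added peptide. A buried alkyne shouldn't stop another molecule from reacting, whereas a catalyst trap should.

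For the comparison itself, give both versions 2,2′-bipyridine from the outset. Premix it with the copper iodide, trying 0.2 equivalents of each and 0.4 of ascorbate as a first guess. Compare conversion by LC-MS after two hours, and if they are sluggish, warm both to 60°C before ranking the spacers.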